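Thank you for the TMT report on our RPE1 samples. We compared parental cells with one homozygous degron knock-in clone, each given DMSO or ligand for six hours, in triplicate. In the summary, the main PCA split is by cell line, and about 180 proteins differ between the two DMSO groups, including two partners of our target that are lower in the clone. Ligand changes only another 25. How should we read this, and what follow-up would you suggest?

The clone already differs from the parent before ligand is added. Some of that is probably ordinary clonal variation, and the PCA split alone is unsurprising. However, the two reduced partners suggest that the tag lowers your target's abundance or function, destabilising its complex.

The 25 ligand-responsive proteins are your best candidates for acute effects, and a short list is reasonable at six hours. Check that the target is among them, and use a cell line by treatment interaction test to separate degradation from ligand effects in the parent. A partly impaired baseline could mean that you are underestimating the response.

I'd first blot the target and both partners in all four conditions, using an antibody against the native target. Add two independent clones and, if applicable, the parent expressing only the degron's ligase. Shared reductions in tagged clones implicate the tag, whereas changes confined to this clone suggest clonal variation. If target abundance is normal, check partner binding by co-immunoprecipitation.

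If the tag is responsible, move it to the other terminus or use a smaller degron, or switch to AID2 if this is leaky conventional AID. Otherwise, repeat the TMT with two or three clones, each against its own DMSO control, adding a two-hour point to help identify direct effects.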